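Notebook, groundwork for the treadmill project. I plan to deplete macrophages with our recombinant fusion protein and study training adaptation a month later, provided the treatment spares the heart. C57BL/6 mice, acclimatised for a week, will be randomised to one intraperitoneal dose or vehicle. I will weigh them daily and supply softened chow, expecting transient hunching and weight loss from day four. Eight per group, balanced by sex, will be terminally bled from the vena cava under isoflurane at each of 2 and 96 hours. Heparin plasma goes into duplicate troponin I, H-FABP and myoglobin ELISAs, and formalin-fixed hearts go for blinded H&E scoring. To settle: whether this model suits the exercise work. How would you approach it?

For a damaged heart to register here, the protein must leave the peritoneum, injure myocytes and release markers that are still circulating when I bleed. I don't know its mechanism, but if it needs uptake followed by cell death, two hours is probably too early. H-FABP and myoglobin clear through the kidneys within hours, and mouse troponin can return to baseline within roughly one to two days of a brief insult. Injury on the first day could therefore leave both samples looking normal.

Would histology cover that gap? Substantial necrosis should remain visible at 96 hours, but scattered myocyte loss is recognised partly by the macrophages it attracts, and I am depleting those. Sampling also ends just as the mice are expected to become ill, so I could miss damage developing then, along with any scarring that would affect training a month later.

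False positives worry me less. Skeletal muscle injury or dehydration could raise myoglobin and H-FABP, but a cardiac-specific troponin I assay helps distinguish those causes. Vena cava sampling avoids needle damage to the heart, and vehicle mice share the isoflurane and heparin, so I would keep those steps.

Where, then, should the bleeds go? A sample at 24 hours would catch injury on the first day, but I do not know when this protein acts. Release beginning on the second day could be absent at 24 hours and fading by 96. A lone 48-hour sample has the opposite weakness, since an early pulse might already be over. Laboratories also differ on whether mouse troponin is still raised by then, so I need to check both times in this model, even though the mice will look well.

I would move the two-hour cohort to about 24 hours and add a cohort at about 48 hours, each with identically bled vehicle controls. The 96-hour group stays, to look for damage accompanying the onset of illness. Later scarring would most likely follow myocyte injury, so detecting that injury is the first use for extra animals.

A clear troponin I rise at any of these times would count against the model, even with normal H&E sections and normal values on day four. If all are negative, I would move on to the treadmill work, recording that no injury was detected at the times sampled.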